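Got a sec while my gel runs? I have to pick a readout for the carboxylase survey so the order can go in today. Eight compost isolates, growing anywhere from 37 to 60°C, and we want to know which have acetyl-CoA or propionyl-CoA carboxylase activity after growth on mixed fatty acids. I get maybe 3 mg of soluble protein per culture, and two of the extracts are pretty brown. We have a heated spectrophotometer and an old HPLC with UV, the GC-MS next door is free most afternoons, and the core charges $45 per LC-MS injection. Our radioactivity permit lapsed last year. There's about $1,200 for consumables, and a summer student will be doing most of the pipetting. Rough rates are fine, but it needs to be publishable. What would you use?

I'd use the HPLC, measuring malonyl-CoA and methylmalonyl-CoA formation at 260 nm, with GC-MS as backup. A stopped assay works at each isolate's growth temperature, separates most of the brown material and is easy for a student. Coupled spectrophotometric assays suffer from ATPase background, and the usual coupling enzymes struggle at 60°C.

Order acetyl-CoA, propionyl-CoA, both product standards and their free acids, ATP, avidin, [¹³C]bicarbonate, MTBSTFA and a C18 guard cartridge. Assuming you have a working column, that may leave enough for four LC-MS confirmations at $180.

Start with 100 µL containing 50 mM HEPES at pH 7.8, 5 mM MgCl2, 3 mM ATP, 25 mM fresh bicarbonate, 0.4 mM acyl-CoA and 25 to 50 µg of spin-desalted protein. Stop with acid at 0, 3 and 10 minutes, spin, and run a shallow acetonitrile gradient in phosphate near pH 5. Include no-ATP and avidin-pretreated controls, and use three independent cultures.

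Check first that the standards separate from ATP and free CoA, and spike product into each extract at assay temperature. Hot extracts can hydrolyze methylmalonyl-CoA before it accumulates, and downstream consumption also gives false negatives. Multisubunit acetyl-CoA carboxylase loses activity on extraction, so report negatives as not detected.

If the spike disappears, assay with [¹³C]bicarbonate and look first for labeled methylmalonate by GC-MS after silylation with MTBSTFA. Malonate may work likewise, but check that each spike yields its acid. Avoid hot acid, which decarboxylates both, and calibrate recovery before quoting rates.

If the HPLC can't resolve the peaks, hydrolyze with base and measure silylated malonate and methylmalonate on the GC-MS.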